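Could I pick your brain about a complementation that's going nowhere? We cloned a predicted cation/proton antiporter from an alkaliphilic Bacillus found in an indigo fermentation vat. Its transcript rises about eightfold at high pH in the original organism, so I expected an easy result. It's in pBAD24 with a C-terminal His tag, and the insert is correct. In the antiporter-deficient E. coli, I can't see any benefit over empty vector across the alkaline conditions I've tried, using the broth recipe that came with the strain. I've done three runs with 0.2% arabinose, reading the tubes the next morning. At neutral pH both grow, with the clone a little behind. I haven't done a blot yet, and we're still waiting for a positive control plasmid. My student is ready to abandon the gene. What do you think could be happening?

My best bet is that the assay isn't selecting for what the protein does, so I'd keep the gene. The broth supplied with these strains is usually LBK, designed to let the mutant grow by leaving out sodium, whereas alkaliphilic Bacillus antiporters mostly use sodium. Check the recipe, then try 0, 0.1, 0.2 and 0.4 M NaCl at pH 7.5, and 0, 25, 50 and 100 mM at pH 8 and 8.5. To cover potassium, compare pH 8.0 broth with and without its KCl. Added potassium helps the host itself tolerate alkali and can hide rescue, while raising the pH to compensate can stop real positives too. A high KCl series at pH 7 offers supporting evidence. Empty vector alone will show you where growth just fails, which is where to look for rescue.

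Next is too much expression. For a membrane protein, 0.2% arabinose is strong induction, and the lag at neutral pH hints at a burden. Compare 0, 0.0002, 0.002, 0.02 and 0.2%, using uninduced starters. Rescue only at intermediate levels would point to toxicity.

The overnight reading could also hide a difference. Rescued cultures can have a long lag, while under weak selection controls catch up. Alkaline broth also drifts downward, especially if your host ferments arabinose. Buffer with about 60 mM Bis-Tris propane, start at an OD600 of 0.02, read hourly for eight to ten hours and again at 24 hours, and measure the final pH. If both cultures currently grow well at high pH, suspect weak selection or drift. If neither grows, the conditions may be too harsh or the reading too early.

Finally, the protein may not be reaching the membrane, or the tag may interfere. Run an anti-His blot on membranes now, warming samples at 37 °C because boiling aggregates many transporters. If there's no band, check the ribosome binding site spacing and try 30 °C. With a good band but no rescue, try it untagged, and check whether neighbouring genes encode partner subunits.

If the positive control eventually works and yours still doesn't, test everted vesicles with Na+ and K+ from pH 7.5 to 9.5 before stopping. The protein may only work above E. coli's growth range, although induction at high pH doesn't itself prove antiport.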